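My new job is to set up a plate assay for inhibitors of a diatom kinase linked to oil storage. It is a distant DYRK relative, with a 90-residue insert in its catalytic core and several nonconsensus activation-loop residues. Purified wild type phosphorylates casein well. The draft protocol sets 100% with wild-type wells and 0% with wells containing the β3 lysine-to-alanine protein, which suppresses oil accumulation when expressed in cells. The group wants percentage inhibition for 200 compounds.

A quick run could overstate every inhibition value. If the lysine mutant keeps half its activity, as can happen with a divergent core, a compound that merely halves the rate will score as a complete inhibitor. The oil phenotype gives me no assurance. Partly active kinases can interfere strongly in cells, and nearly dead ones may do nothing.

So I need to compare candidates before assigning the zero wells. Alongside the lysine mutant, I'll make one at the catalytic aspartate, one changing the activation-loop tyrosine to phenylalanine, and others at the nonconsensus loop positions. A wild-type time course will give me linear conditions. I'll then run replicate reactions on one plate at matched enzyme concentrations, including material from a mock purification, and express each as 100 × (mutant − mock) / (wild type − mock).

The zero wells will get a mutant that purifies cleanly and reads close to mock. That might still be the lysine mutant, since there is too little evidence to say how often it fails. One plate will settle it for this enzyme on casein.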